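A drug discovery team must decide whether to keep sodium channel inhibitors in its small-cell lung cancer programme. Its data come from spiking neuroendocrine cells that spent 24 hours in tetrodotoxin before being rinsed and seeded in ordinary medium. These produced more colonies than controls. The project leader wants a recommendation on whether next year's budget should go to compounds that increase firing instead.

Redirecting the budget could fund compounds that feed the tumour. Silenced cells can compensate by raising their excitability. Rinsing then releases them into probable hyperactivity. These colonies all formed after release, so their excess may mean that firing helps growth.

Before deciding, compare vehicle, washout and 1 µM tetrodotoxin maintained until counting, with non-excitable cells as controls. Because rebound is an inference, check whether phospho-CREB surges after rinsing. Keep the inhibitors in the programme if verified, continuous block reduces colonies only in the excitable cells.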